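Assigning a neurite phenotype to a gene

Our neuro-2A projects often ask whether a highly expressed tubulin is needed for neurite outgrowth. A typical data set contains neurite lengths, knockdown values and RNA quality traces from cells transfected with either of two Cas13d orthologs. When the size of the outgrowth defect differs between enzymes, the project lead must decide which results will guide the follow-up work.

1. Exclude neither enzyme for rRNA fragments. An ortholog that leaves ribosomes intact can damage more messages and exaggerate the phenotype.
2. Repeat both transfections with an untargeted fluorescent protein, using three targeting and three non-targeting wells each, to expose collateral cutting.
3. Calculate each enzyme's targeting-to-control ratio of background-subtracted fluorescence at 48 hours. This cancels baseline brightness.
4. Where knockdown matches, favor the phenotype from the enzyme closest to one, because reporter survival tracks transcriptome disturbance better.
5. Sequence RNA before publishing, because this proxy is unproven for endogenous targets.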